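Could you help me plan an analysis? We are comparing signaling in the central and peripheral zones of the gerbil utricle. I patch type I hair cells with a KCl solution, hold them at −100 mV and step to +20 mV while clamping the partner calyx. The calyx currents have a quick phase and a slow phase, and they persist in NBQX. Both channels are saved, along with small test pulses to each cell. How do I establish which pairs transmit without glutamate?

Start by proving that a hair cell was still on your electrode in each block. Once a seal fails, positive-going commands push K+ from the pipette onto the calyx. The resulting current is graded, has two phases and survives NBQX, so everything you describe could occur without transmission. The first three checks count most.

1. Turn off leak subtraction and divide presynaptic holding voltage by holding current. You want more than roughly 100 MΩ. A current of −10 nA at −100 mV means 10 MΩ, nearly an open tip.

2. Look for membrane capacity transients during ±10 mV pulses around −100 mV. Without a seal, current rises as fast as your filter permits.

3. Plot presynaptic current against offset-corrected voltage. Require nonlinear activation and tail currents. A straight line through the origin means failure. Size misleads, because a healthy cell can reach 80 nS and a failed electrode about 100 nS.

4. Compare the calyx jumps at onset and offset. Symmetry indicates ejection. A real response builds gradually, drops abruptly and then decays in several phases.

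5. Fit the slow relaxation after stepping the calyx itself by +10 mV. Agreement with the evoked time constant within about 10% supports the artifact.

Drop failed blocks before comparing zones, and claim nothing where the presynaptic trace is unavailable.

In intact pairs, take end-of-step (ss) and immediate tail values, correct the voltages for series resistance, and calculate G = (Iss − Itail)/(Vss − Vtail) and Erev = Vss − Iss/G. Cleft accumulation should depolarize Erev as outward current grows. In separate pairs, 15 mM 4-aminopyridine plus 30 mM TEA inside the hair cell should nearly abolish both evoked currents. Calyx action currents mirrored instantly in the hair cell support fast coupling.

These guide values rest on limited young mouse recordings, with ejection only inferred. Check them against your best gerbil seals, and watch for subtler partial failures.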